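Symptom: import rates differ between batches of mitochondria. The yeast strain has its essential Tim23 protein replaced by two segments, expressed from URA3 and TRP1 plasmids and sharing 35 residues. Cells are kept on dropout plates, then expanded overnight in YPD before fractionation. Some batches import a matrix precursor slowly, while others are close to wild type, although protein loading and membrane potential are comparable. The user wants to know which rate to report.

Regrow the strain with uracil and tryptophan omitted at every step, including the overnight expansion, before reporting either rate. The near-normal batches may contain restored Tim23. YPD requires only that the protein function, so cells that rebuild the gene through the shared sequence can lose a plasmid and multiply faster. One night can suffice, even after selective plates.

Return to the frozen stock. Use 0.67% yeast nitrogen base with 2% glucose and double-dropout supplements at 30°C. Give each culture its measured doubling time multiplied by log2(harvest OD/inoculation OD), and collect it while growth is exponential. Make up any shortfall with extra volume. The full-length reference strain should carry both markers and grow in this medium too.

Run old and new batches beside the reference on an immunoblot that detects both segments. Exclude any with full-length Tim23, even if selectively grown, since a recombinant could keep both markers. This explanation has limited direct support, and the blot will show whether it fits your batches. Avoid deleting the overlap untested, as the segments may need it for stability.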